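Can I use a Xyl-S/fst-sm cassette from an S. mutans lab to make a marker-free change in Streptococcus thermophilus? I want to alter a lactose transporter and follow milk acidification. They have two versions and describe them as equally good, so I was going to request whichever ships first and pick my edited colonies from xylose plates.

Request both, and allow for neither working. Equal performance in S. mutans doesn't carry over: at spxB in S. gordonii DL1, XylR(A7T) cuts counts about a thousandfold while XylR(A7S) barely selects. That doesn't settle which suits S. thermophilus.

Insert each at your target and sequence the whole cassette. Plate dilutions of several independent clones with and without 1% xylose, beside the parent and a known working strain. If none selects, rebuild independently, then change variant or method. Edit from a clone that grows normally without xylose and drops roughly a thousandfold or more with it.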